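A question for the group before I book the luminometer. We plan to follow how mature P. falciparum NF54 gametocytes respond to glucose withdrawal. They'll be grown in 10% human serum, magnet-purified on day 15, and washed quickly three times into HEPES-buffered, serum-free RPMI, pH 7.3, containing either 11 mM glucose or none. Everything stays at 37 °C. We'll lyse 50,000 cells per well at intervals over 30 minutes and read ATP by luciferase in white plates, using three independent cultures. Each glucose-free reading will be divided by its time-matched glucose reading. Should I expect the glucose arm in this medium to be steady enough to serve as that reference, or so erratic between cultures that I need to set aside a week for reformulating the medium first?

An erratic reference would require something to disturb ATP substantially within half an hour, and to do so differently in each culture. Fuel exhaustion cannot plausibly do it. An assumed 100 µL at 11 mM holds 1.1 µmol of glucose, so removing even a tenth would require each of 50,000 cells to consume about 2 pmol in 30 minutes. Even highly glycolytic asexual parasites typically use only tens of femtomoles in that time. The same margin makes acidification negligible against a typical 25 mM HEPES, and it would survive incubating the cells ten times more densely.

Those figures say nothing about losing serum. Serum supplies lipids needed over days of development, and prolonged deprivation can compromise gametocytes. To matter here, however, its removal would have to cause leakage or metabolic failure within minutes, in cells still enclosed in erythrocytes and supplied with isotonic salts, glucose and amino acids. Nothing stated points to that, and brief serum-free incubation is ordinary handling for parasite physiology.

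Activation is fast enough to compete, since mature gametocytes can form gametes within 10 to 20 minutes. It normally requires a temperature drop of about 5 °C together with xanthurenic acid or a pH approaching 8. Holding everything at 37 °C and pH 7.3 removes those triggers, and HEPES limits alkaline drift in room air.

Cultures may well differ in absolute ATP because of sex ratio, viability, purity and counting error. A culture that is twice as bright in both arms nevertheless gives the same ratio, and time matching also cancels shared proportional drift after washing. Detection noise should be small as well. Assuming 30 fL per parasite and 1 to 3 mM ATP, each well contains about 1.5 to 4.5 pmol, far above the femtomole detection limits typical of luciferase, so the denominator should sit well clear of background.

The glucose arm should be steady enough to serve as the reference, with differences between cultures mainly in absolute signal. Confidence is fairly high. The luminometer can be booked for the experiment as designed, without a week for reformulation.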